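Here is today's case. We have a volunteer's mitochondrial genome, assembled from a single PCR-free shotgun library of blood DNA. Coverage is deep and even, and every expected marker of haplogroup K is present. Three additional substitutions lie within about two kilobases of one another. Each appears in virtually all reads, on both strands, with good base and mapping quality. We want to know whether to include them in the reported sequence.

Report all three as private variants, and keep the assignment to K. A cluster like this would deserve more suspicion in a genome joined from separate PCR products. There, tubes can be exchanged, and the one discordant piece may be the only authentic one, so you would retest both it and the majority from the original DNA.

Our sequence, however, came from one library made without PCR. No region ever travelled in its own tube, so none could have been swapped separately. The ordinary read checks are satisfied, and you can proceed.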